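A geneticist naturally expects a gene trap, which joins host RNA to a fluorescent reporter, to splice where it was designed to. Yet cells can use a site farther along, discarding the sequence chosen for priming. The transcript exists, but the test comes back blank. An assay built around the expected form of something can be blind to its other forms.

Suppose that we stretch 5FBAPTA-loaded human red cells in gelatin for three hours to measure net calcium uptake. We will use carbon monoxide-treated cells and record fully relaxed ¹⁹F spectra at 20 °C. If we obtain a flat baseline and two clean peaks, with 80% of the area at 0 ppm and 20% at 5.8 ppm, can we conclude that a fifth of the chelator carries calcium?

Here too, only the expected forms are being sought, and a clean result cannot exclude others. The two integrals correspond to the primers. The overlooked transcript corresponds to a third species, probably a protein–chelator–calcium complex, whose signal merges with the baseline at 20 °C. Limited evidence gives it about a third of the chelated calcium, so an apparent 20% would be nearer 27%, and uptake would be understated. Report the cold value as a probable lower bound, and obtain the full one as follows.

1. Remove the gelatin and wash in calcium-free saline.
2. Lyse by freezing and thawing.
3. Record relaxed spectra at 37 °C.
4. Fit the peaks at 0 (F), 5.8 (B) and about 7.3 ppm (P), making sure that baseline correction spares the broad third one.
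5. Count P as calcium-bound, giving a bound fraction of (B + P)/(F + B + P).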